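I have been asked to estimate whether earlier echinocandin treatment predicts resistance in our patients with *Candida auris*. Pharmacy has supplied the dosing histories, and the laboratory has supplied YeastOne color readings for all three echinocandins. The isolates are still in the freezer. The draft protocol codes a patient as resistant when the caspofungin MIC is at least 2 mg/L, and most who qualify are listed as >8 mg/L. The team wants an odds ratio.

My outcome variable worries me. Inhibited wild types can metabolize enough to make every caspofungin well pink, and counting them as resistant would distort the odds ratio. I'll replate the ">8" isolates and score wholly pink rows by growth alone, taking the lowest concentration that roughly halves it relative to the control. Across the cohort, anidulafungin or micafungin above 0.25 mg/L, still scored by color, will mark a suspected *FKS1* mutant. That cutoff has thin support, so I'll confirm those isolates by sequencing before I fit the model.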